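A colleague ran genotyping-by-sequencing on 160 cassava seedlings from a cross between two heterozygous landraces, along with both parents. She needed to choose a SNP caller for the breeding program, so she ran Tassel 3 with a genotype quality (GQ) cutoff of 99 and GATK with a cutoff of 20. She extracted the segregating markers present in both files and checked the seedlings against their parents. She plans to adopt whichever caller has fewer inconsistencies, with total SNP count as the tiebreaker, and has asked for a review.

The comparison needs to be redone on each caller's whole output. False heterozygous calls mainly turn monomorphic sites into rare-allele SNPs, and selecting shared, segregating markers discards those sites. Tassel 3 at GQ ≥99 can look as accurate as GATK at GQ ≥20 on real markers while reporting roughly thirty times as many spurious SNPs. Her tiebreaker would reward that excess. The ratio counts sites, rather than errors per heterozygous call, and rests on thin evidence from old software with differing aligners, so she should measure it herself.

She should first remove unrelated or poorly sequenced plants, repeats, and sites fixed for the alternative allele. After GQ filtering, she should keep sites called in at least about 80% of plants.

For the n plants called at each site, she needs observed heterozygosity, Ho = heterozygotes/n, and minor allele frequency, MAF = minor allele copies/(2n). These identify the cross type even when parental calls are wrong or missing.

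- Ho <0.2 indicates AA×AA, where every call carrying the minor allele is an error. This is the crucial class she left out.
- Ho of 0.2–0.8 with MAF ≤0.37 indicates AA×Aa, where minor-allele homozygotes and inconsistent parents are errors.
- Ho of 0.2–0.8 with MAF >0.37 indicates Aa×Aa, where homozygous parents are errors.
- Ho >0.8 indicates AA×aa, where homozygous progeny and heterozygous parents are errors.

Because GQ scales differ, she should repeat this across cutoffs, taking yield as the number of calls in the two middle, mappable classes. She should plot monomorphic-site and mappable-site errors separately against yield, plot AA×aa errors against that class's calls, and choose at matched yield. False heterozygotes in progeny at mappable sites will remain undetected.

For mapping, she should retain sites with Ho around 0.4–0.6 and consistent parents. As checks, Ho before that filter should cluster near 0, 0.5 and 1, mappable MAF should peak near 0.25 and 0.5, and linkage groups should match the chromosomes.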